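When an organism runs short of something you assumed it had, the shortage turns up in your results under another name.

It may be called poor expression. Pichia yeast in diluted salts can secrete a protein and then rapidly degrade it, possibly because a reduced nitrogen reserve runs out and proteases escape. Ammonium chloride added at the outset can protect the product, with no change to the gene.

Or it may be called a phenotype. Researchers give nematodes auxin to eliminate a chosen protein, but high doses from ethanol stocks also stunt the bacteria that the worms eat, for reasons still unknown. Underfeeding may then be scored as protein loss. Both times, attention is on the engineering while the food goes unexamined.

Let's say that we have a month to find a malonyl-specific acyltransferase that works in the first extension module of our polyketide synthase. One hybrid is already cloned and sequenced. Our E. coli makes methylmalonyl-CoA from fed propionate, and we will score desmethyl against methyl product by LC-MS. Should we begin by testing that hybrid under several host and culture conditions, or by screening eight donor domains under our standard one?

Notice that all eight candidates would live on the same unexamined rations, and if those are inadequate, all will be underrated. For nitrogen or bacterial food, read malonyl-CoA. Fatty acid synthesis consumes it while our feed builds up its rival, so a truly malonyl-specific domain can deliver mostly methyl product. This time the shortage might be called ketosynthase gatekeeping.

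Choose the first route, and make malonyl-CoA supply the thing you vary. Unlike ammonium, the supplement needs added genes: integrate matC to bring malonate in and matB to attach it to CoA. Induce with 0.1 mM IPTG at 18 °C, and grow both hosts for six days on 20 mM propionate, with and without 20 mM neutralised sodium malonate. The combination can change the ratio over a hundredfold. If yours barely responds, measure malonyl-CoA to confirm that it rose, and only then try other donors, in the supplemented host.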